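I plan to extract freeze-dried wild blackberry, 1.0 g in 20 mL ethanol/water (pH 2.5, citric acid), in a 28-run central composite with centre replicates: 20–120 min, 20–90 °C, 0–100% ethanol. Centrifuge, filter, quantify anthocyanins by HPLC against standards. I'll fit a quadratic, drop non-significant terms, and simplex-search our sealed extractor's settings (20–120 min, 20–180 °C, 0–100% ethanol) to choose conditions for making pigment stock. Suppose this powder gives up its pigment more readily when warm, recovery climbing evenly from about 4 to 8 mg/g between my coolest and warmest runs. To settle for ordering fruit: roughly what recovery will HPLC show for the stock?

My first thought is whether a pruned quadratic can describe such wide ranges. With a smooth rise from 4 to 8 mg/g, it should interpolate reasonably. But my runs stop at 90 °C, while my search extends to 180 °C. An even climb gives the model no reason to turn down, so the simplex will head for 180 °C and predict roughly 13 mg/g.

What differs between that stock and the runs behind the model? In those runs, faster release outweighs destruction, but I can't assume that balance carries over. Release is capped by the pigment in the fruit, while deglycosylation and ring opening keep accelerating. A half-life of a few hours at 90 °C becomes, roughly, a minute or a few at 180 °C, and my shortest extraction is 20 minutes, plus heating and cooling. Acid helps too little, and sealing merely retains the solvent. My HPLC standards never see that heat, so the loss won't cancel.

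As planned, I should expect a brown stock with very little intact anthocyanin, probably under 1 mg/g and possibly undetectable. I'll restrict the search to 90 °C or below, budget fruit on roughly 8 mg/g of dry powder with some margin, and confirm with one extraction before ordering.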